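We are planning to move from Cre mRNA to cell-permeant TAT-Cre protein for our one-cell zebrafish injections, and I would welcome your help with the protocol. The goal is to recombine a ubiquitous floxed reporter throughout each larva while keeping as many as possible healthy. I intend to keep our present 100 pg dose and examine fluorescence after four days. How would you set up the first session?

Carrying over the mRNA dose is the natural choice, but 100 pg of protein produces no detectable recombination, and 0.5 ng gives mostly mosaics. Near 1 ng, about two thirds of carriers are healthy and fully converted. At 10 ng, expect to lose about half the embryos.

Nominal doses may understate the need, so begin with 2 nL at 1 µg/µL, into the cell. Compare 0.5, 1, 2 and 5 ng alongside mock-injected siblings, and keep the dose yielding the most healthy larvae that have lost their original colour.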